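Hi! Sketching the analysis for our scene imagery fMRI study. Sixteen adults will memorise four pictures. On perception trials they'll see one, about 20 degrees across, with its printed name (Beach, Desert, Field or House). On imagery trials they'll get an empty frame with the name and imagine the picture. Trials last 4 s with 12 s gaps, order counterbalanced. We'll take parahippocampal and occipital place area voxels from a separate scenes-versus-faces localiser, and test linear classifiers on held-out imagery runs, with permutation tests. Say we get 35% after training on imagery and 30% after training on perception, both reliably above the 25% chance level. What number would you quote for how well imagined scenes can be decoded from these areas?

I'll start with what a patch of scene-selective cortex receives during an imagery trial. A frame and a word appear, the person reads the word and retrieves the picture, and top-down input arrives for a few seconds. The blood response peaks several seconds later and has largely subsided when the next trial begins, 16 seconds after the last onset. Some undershoot remains, but with counterbalanced order it should mostly add noise, so I don't expect carryover to produce the result.

The printed name deserves more thought, because it identifies the class and appears in both trial types. Held-out runs and permutations cannot separate it from imagery. To explain the result, though, four short words would need to evoke distinguishable patterns in regions that favour large scenes and spatial layout and respond weakly to text. I would worry much more in early visual or word-selective cortex. The perception-trained classifier also learns from responses dominated by a 20-degree picture, so its transfer is most naturally explained by shared scene content. A small contribution from the names, including their meaning, remains possible, and name-only trials without imagery would measure it, but it is unlikely to be the main signal.

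Finally, I consider that the cortex is in different states when seeing and imagining. A classifier trained on perception learns some stimulus-driven features that imagery never recreates, so a drop from 35% to 30% is unsurprising. The two figures answer different questions, and the lower one is not a corrected version of the higher.

I would quote 35% four-way accuracy against 25% chance, with its confidence interval across participants, as modest but reliable decoding of cued scene imagery with this method. I would report the 30% separately as perception-to-imagery transfer, supporting partly shared representations. With one picture per name, neither figure distinguishes the particular picture from its scene category.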